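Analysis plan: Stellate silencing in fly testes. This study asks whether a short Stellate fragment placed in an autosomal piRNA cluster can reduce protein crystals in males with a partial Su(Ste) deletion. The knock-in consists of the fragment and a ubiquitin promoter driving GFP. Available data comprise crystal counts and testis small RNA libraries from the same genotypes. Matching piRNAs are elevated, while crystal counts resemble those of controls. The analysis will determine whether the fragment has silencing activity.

Declaring the fragment inactive could mistake marker interference for a true null, because a strong promoter within a cluster may yield abundant but ineffective piRNAs. Evidence for this is narrow, so we will test it directly. We will delete the GFP cassette, including its promoter, verify the allele by PCR, and repeat crystal counts and sequencing alongside background-matched parental and marked males. The marker-free comparison will be primary. For corroboration, we will try boosting piRNAs from the remaining native repeats, accepting Kipferl knockout only if replicated sequencing confirms that boost in these males' testes.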